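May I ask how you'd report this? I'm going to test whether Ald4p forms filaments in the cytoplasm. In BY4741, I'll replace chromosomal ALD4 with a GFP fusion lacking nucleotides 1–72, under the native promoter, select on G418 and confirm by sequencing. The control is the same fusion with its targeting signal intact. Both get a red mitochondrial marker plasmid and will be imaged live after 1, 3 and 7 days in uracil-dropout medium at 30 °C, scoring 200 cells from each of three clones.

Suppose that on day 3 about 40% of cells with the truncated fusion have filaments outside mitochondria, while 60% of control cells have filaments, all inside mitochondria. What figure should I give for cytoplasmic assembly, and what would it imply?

The first thing I look at with GFP filaments is how the fusion is expressed, because a protein pushed well above its usual concentration can assemble when it otherwise wouldn't. Here you have one chromosomal copy, replacing the original gene, under its own promoter. The only plasmid carries the mitochondrial marker, so its copy number has no bearing on the Ald4p gene dose. Expression will rise as glucose runs out, but that is normal ALD4 regulation, and your control shares it.

Could removing the targeting signal make the protein pile up anyway? It might change turnover somewhat, but you are also moving it from the mitochondrial matrix into a compartment that is very roughly ten or more times larger. You would need a huge increase in protein just to match the concentration it normally reaches in mitochondria. The likely effect is dilution, which works against assembly, so overexpression isn't a persuasive explanation for these filaments.

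I'd give the figure as it stands: about 40% of cells with the truncated fusion had cytoplasmic filaments on day 3. Report the mean and standard deviation across the three clones, with 200 cells scored per clone, and show days 1 and 7 separately. Alongside it, state that 60% of control cells had filaments, all mitochondrial, and none had cytoplasmic ones. There is no reason to subtract the 60% or divide by it, since it describes assembly in a different compartment. Nor does 40% versus 60% mean that the truncated protein is intrinsically worse at assembling, given the different surroundings.

The result would mean that Ald4p-GFP, expressed from its native locus, can form filaments in the cytoplasm when it lacks the first 24 residues. The targeting signal determines where the filaments appear, but neither that signal nor import into mitochondria is required to build them.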